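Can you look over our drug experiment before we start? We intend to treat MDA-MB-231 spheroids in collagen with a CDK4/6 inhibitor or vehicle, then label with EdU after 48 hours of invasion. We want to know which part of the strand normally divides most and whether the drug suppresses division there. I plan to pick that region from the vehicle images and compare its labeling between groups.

Add phospho-histone H3 staining to both groups before choosing a region. In untreated strands of this line, DNA synthesis is highest behind the tip, but cells move forward during G2 and leaders divide most often. Choosing by EdU could make you test the drug at the wrong end.

Because labs disagree about this pattern, score both markers by rank in independent preparations, with enough cells to capture rare mitoses. If the vehicle profiles diverge, choose the region by phospho-histone H3 and compare its mitotic fraction between drug and vehicle.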